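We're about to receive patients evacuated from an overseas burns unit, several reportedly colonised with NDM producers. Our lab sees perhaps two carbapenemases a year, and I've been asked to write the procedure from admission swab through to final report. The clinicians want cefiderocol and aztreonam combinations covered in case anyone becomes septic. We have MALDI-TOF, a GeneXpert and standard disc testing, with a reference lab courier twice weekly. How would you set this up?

I'd run rapid PCR and culture together, and test susceptibility on colonising isolates straight away, so results are waiting if anyone becomes septic. Order chromogenic agar, Carba-R cartridges, discs, a cefiderocol microdilution kit and controls now, and rehearse with a known NDM strain.

Admit everyone to single rooms with contact precautions, whatever the first screen shows. Swab the rectum, each burn area and device sites, adding urine and respiratory samples where relevant. Repeat negatives twice at 48-hour intervals, then screen weekly. Include MRSA, VRE and Candida auris.

Run Carba-R on rectal swabs and phone positives immediately. Plate all sites on carbapenemase chromogenic agar covering OXA-48, plus MacConkey with a meropenem disc. Look for Acinetobacter and Pseudomonas too, as Carba-R misses the usual Acinetobacter OXA enzymes. Identify every colony type by MALDI-TOF, since patients often carry several producers. Test Enterobacterales with meropenem zones below 28 mm by Carba-R or lateral flow. If PCR is positive but culture negative, try broth enrichment and maintain precautions.

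Alongside your full panel, test cefiderocol on NDM Enterobacterales by iron-depleted broth microdilution or a validated commercial equivalent. Discs can falsely call these resistant even below the area of technical uncertainty (ATU), ruling out one of the few usable drugs. How often may depend on your discs and agar. Follow current EUCAST breakpoints and product warnings, with E. coli ATCC 25922 as a control. If you can't verify a kit in time, use a 30 microgram disc on ordinary Mueller-Hinton, with 0.5 McFarland and 18 hours at 35°C. Accept only susceptible zones outside the ATU, and report the rest as pending an urgent reference MIC. Real resistance occurs too, so advise against relying on the drug meanwhile.

For Enterobacterales, use aztreonam-avibactam discs or gradient strips. If pharmacy will supply ceftazidime-avibactam plus aztreonam instead, CLSI broth disc elution tests that pairing simply. Don't assume susceptibility, particularly in E. coli with PBP3 insertions, or expect either combination to cover Acinetobacter. Colistin needs broth microdilution.

Report PCR the same day, identification at 24 hours and susceptibilities at about 48, marking referred results as provisional until the final report. Freeze and refer each patient's first isolate of each species, and notify public health. Arrange an urgent courier option, record a sepsis plan for each patient, and retest every invasive isolate, because resistance can emerge during treatment.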